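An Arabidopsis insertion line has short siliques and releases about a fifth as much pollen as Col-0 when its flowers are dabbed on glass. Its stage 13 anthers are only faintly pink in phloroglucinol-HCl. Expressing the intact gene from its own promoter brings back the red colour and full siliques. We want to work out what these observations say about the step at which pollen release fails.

Examine anther opening and contents before naming any cause, even a probable one. The reason follows from how each measurement arises. Roughly,

grains shed = N × S × R,

where N is the number formed, S the fraction surviving, and R the fraction of survivors released. A fivefold fall in either S or R gives the same count.

Similarly, colour depends roughly on L × C, where L is lignin amount and C is its proportion of reactive coniferaldehyde residues. Lowering C can nearly erase colour while L and R remain normal. Pale anthers therefore cannot single out R. Nor can the rescue, because the gene could affect C and S independently.

Measure the factors separately against Col-0, with three or more biological replicates. For R, inspect opening in toluidine blue sections across stages 11 to 13, also noting when grains disappear. For S, Alexander-stain whole anthers and count purple, filled grains against green, collapsed ones. For an indication of L, compare endothecium autofluorescence at matched settings.

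Absent or delayed opening with pollen inside implicates R. Normal opening with collapsed grains implicates S.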